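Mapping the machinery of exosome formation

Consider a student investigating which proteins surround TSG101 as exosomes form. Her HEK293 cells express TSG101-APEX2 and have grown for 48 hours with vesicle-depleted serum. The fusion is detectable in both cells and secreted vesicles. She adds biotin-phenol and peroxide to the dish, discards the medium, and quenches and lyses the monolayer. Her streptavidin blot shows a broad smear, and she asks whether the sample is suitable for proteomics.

The deciding question is where the proteins of interest are during the reaction. When they are inside vesicles already released into medium, labelling on the dish may yield no detectable vesicle signal, possibly because the particles are highly dilute. Such experiments call for concentrating and pelleting the vesicles, then labelling the intact pellet.

This student, however, discards the medium and analyses the monolayer. Her targets are intracellular, where the ordinary procedure works, and the presence of some fusion in secreted vesicles gives her no reason to change it.

She should keep the standard incubation of 30 minutes with 500 µM biotin-phenol, followed by one minute with 1 mM H2O2. The cells are washed in 10 mM ascorbate, 5 mM Trolox and 10 mM azide and lysed in RIPA containing the same quenchers. Provided the smear is clearly stronger than that from a dish without peroxide, both lysates can go forward to streptavidin capture and mass spectrometry. Proteins enriched in the labelled sample are candidate neighbours of TSG101 within the cell, though they need not bind it directly.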